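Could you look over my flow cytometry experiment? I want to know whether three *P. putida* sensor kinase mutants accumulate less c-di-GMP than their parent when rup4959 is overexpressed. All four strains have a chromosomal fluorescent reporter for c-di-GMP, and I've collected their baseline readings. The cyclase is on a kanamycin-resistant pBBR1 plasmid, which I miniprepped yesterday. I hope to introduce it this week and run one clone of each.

Put that DNA into an *E. coli* donor, verify it, and deliver it by triparental mating. Electroporation reportedly rearranged this kind of rup4959 construct, while conjugation did not. Your cytometer cannot distinguish a kinase effect from a broken cyclase, and resistance or colony PCR won't settle it.

1. Pool about 0.75 mL each of recipient, donor, and pRK600 helper overnights. Wash, concentrate to 50 µL, and incubate on a filter on LB agar overnight at 30°C. Include the parent strain and empty vector.
2. Suspend in M9 and select on 100 µg/mL nitrofurantoin plus 25 µg/mL kanamycin, checking that no partner grows alone.
3. Streak at least 50 exconjugants per strain and count colony types after 48 hours. Run every type on the cytometer, since one clone may be unrepresentative.
4. For dim or smooth clones, sequence the whole plasmid, cure the strain, repeat the mating, and examine another 50.
5. If the low signal persists, complement the kinase mutation.

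Only one laboratory has reported the rearrangement, and its frequency is unknown, so let your sequencing decide whether a clone is sound.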